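In static crystal violet assays, heat-inactivated phage stock may itself increase biofilm. Using it as your baseline would then hide stimulation by live phage and exaggerate removal, and could even make an increase look like a decrease.

Phage Thanatos stock heated at 75°C for 60 minutes appears to increase attached biomass during the first day of Shewanella oneidensis biofilm growth, though the size of the increase is not established. The cause is unknown. Results differ between labs, so check your own material. The extra wells are cheap, so include them with other phages, other hosts and mature biofilms too.

Run the check at your working dose and timing, in three independent experiments. One way is to seed wells with 200 µL of culture at an OD600 of 0.15. Add 10 µL of live stock (P, about 10^6 PFU), identically diluted heated stock confirmed to form no plaques (H), or plain medium (U). For formation, treat at inoculation or during growth and stain at 24 hours. For removal, treat 24-hour biofilms and stain up to 24 hours later.

Give each strain and time point its own controls, because live phage can push biomass either way. In wild-type S. oneidensis, live Thanatos stock added at inoculation raises biofilm by about half, whereas a full day of exposure strongly reduces mature biofilm. The early increase is absent in a mutant lacking active prophages.

Using blank-corrected means from each experiment, calculate H/U, the factor by which a heated baseline would divide your fold change. If it is consistently close to one, either baseline will do. Otherwise, report live phage against both, keeping plain medium as the main baseline. Plain medium reveals the effect of the whole preparation, including any host DNA, debris and spent medium, so add phage-free lysate or purified phage before attributing a change to infection.

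Heated stock remains a valid negative control in plaque assays, since extra biomass cannot create plaques. It also works as a shared baseline for ranking live treatments on the same strain at the same time point, since dividing by one number cannot change their order.

To measure how much your preparation changes biofilm, divide by wells given an equal volume of plain medium, and analyze heated stock as a separate treatment. Report both P/U and H/U.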